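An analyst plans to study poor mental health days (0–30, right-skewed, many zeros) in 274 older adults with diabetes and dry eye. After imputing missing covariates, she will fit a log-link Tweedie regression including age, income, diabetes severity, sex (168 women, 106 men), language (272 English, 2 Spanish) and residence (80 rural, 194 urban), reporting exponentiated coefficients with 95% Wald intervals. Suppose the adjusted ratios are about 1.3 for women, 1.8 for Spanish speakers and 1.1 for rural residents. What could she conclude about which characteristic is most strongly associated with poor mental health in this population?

At face value, language has the strongest association: Spanish speakers report 80% more poor mental health days, compared with 30% more for women and 10% more for rural residents.

However, the language estimate rests on two people. If the model would otherwise expect about five days each, one person reporting 18 days and the other none would give a ratio near 1.8. Dropping the first would send that ratio towards zero. Assuming a standard deviation around 1.5 times the mean, a rough 95% interval would run from 0.2 to 14, and the Wald approximation is itself unreliable with two observations. Neither adjustment nor imputation adds information about more Spanish speakers.

She should describe the language counts and refit without that term. Sex and residence have enough participants to estimate, although their intervals may include 1, and 1.3 may be indistinguishable from 1.1. Sex has the larger point estimate of those two, but she cannot name a strongest characteristic from these ratios, and the association with language remains unknown.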